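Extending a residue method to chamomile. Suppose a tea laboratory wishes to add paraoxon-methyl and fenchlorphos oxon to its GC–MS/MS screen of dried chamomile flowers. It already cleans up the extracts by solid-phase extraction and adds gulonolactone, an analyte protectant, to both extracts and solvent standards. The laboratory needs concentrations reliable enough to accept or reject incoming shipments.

Most analysts would simply add the oxons to the existing solvent mixture. They expect matrix to enhance oxon signals and the protectant to narrow the gap, leaving any error on the safe side. Yet in the herbal preparation Daikenchuto, after C18 and aminopropyl cleanup and with 0.1% gulonolactone, these two compounds read about half their true level. Retention times, ion ratios and precision give no warning. Whether chamomile behaves likewise has to be checked, as follows.

First, take blank chamomile through extraction and cleanup, and reserve some unspiked. Spike the finished extract and plain solvent to the concentration corresponding to the residue limit, with the usual protectant in each. Leave them for the customary standing time, then inject them alternately, three times each.

Next, calculate for each oxon:

Relative response (%) = 100 × (mean spiked extract area − unspiked extract area) / mean solvent area.

A value below 70% disqualifies solvent calibration. A value of 70–120%, with relative standard deviation at most 20%, permits it only if flowers spiked before extraction meet the same criteria against fresh standards. Any other outcome requires investigation. The comparison reveals a bias but does not explain it.

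For an oxon that reads low, prepare standards in blank chamomile extract. Alternatively, use standard addition, spiking portions of sample extract with increasing amounts and taking the concentration from the magnitude of the x-intercept. Give standards and samples equal standing time. Neither approach has been demonstrated to correct this loss, so apply the same recovery and precision criteria to independent pre-extraction spikes throughout the reporting range. Include the lowest level, since matrix-matched linearity can fail near a tenth of the limit.

Retain the solvent curve for compounds that pass, and requantify the others by the verified procedure before accepting a shipment.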